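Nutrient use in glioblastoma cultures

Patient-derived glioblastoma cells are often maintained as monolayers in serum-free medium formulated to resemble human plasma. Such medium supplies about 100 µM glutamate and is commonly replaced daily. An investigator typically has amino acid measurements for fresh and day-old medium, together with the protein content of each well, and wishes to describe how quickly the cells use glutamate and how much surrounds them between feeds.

Established monolayers can exhaust this glutamate within about 3 hours, leaving roughly 21 hours near zero. Day-old medium then reflects the supply, and averaging over the day understates uptake about eightfold or more. Sample instead at 0, 0.5, 1, 2, 3, 6 and 24 hours, correct against cell-free wells, and fit only the early linear decline. Multiply the fall in µM per hour by the volume in mL and divide by protein in mg to obtain nmol per hour per mg. Findings vary between laboratories, so confirm the timing in each culture.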